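Dear colleague,

A nasal swab PCR is supposed to tell a vet which sheep carry a respiratory mycoplasma. Yet the extract itself can block amplification, possibly through its load of unrelated DNA. Diluting it tenfold discards most of the target and still exposes carriers that were missed.

Sequencers meet something similar when making rapid Nanopore libraries. Topping up the DNA also tops up its elution buffer, and one such buffer reportedly hampers the reaction. They can do better by limiting the extract and making up the volume with water.

Neither can pipette more of what they want without also getting more of what works against it. Now to your project.

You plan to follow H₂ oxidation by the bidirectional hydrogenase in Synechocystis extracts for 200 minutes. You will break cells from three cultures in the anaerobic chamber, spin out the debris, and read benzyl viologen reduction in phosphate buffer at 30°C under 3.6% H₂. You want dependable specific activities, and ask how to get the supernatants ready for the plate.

Your enzyme, like their DNA, comes dissolved in a liquid that can oppose the measurement. The trouble probably lies with small inhibitors or remaining oxygen, though this is unsettled. Left untreated, your extracts are likely to quit after about half an hour, and you would report around half their attainable activity. I wouldn't borrow dilution as the cure, because the stall occurs even after the extract is diluted into the assay.

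Please don't count on the chamber alone. Wash a 5 mL desalting column with 25 mL of anoxic phosphate buffer containing 10% glycerol, load 0.5 mL of supernatant, and recover the protein in about 2.5 mL, keeping air out throughout. Measure the protein afterwards, and dilute it to 0.5 mg/mL while adding reduced glutathione to 2.5 mM, which prolongs the activity. Make that stock fresh, since oxidised glutathione lowers the rate.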